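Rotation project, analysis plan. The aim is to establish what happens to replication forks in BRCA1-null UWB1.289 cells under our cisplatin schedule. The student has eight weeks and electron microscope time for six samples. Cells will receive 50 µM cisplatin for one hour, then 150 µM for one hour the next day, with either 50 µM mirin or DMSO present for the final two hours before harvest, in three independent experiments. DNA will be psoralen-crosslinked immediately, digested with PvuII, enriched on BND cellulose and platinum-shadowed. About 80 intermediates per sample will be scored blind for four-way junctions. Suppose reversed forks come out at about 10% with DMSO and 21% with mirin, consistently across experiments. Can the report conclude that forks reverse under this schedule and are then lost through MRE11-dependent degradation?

The first thing I need to trust is the difference itself. Junctions can migrate during extraction, but immediate psoralen crosslinking limits that, and both arms share the same enrichment and blind scoring. About 240 molecules per arm gives roughly 24 reversed forks against 50, which is convincing if it repeats across three experiments. I would accept that reversed forks are present and that mirin raises their share.

Does that mean they were being degraded? Rescue by mirin usually carries that meaning in BRCA1-deficient cells given a single acute challenge, where forks stall, reverse and demonstrably lose nascent DNA. These cells have the right genotype, but they meet the second dose a day after the first. That is time to change their cell cycle distribution and their way of handling lesions, for instance by favouring PRIMPOL repriming over reversal. I can't say that this has happened, but I can no longer take degradation for granted.

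If the cells have adapted, 10% could mean that few forks reverse in the first place. Would mirin still double the figure? It might, because MRE11 also processes gaps behind forks and supports damage signalling, and 50 µM mirin is not perfectly selective. Two hours of it could increase stalling and reversal, or slow restart. Protection from degradation remains the simplest explanation, but a count at one time point cannot separate more junctions forming from fewer being destroyed. With all six samples receiving cisplatin, I also can't tell how much reversal the schedule itself causes.

What is missing is evidence of nascent strand loss after these two doses, and that needs no microscope slots beyond ordinary fluorescence. A DNA fibre assay fits within eight weeks, with both labels completed before the second dose and tract shortening compared with and without mirin. Shortening that mirin prevents would support the proposed mechanism, whereas stable tracts would undercut it.

I am confident that the microscopy alone falls short of the full claim. I would keep the six samples, add the fibre assay, and report that reversed forks occur under this schedule and are about twice as frequent with mirin, leaving degradation as a hypothesis until the fibres support it.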